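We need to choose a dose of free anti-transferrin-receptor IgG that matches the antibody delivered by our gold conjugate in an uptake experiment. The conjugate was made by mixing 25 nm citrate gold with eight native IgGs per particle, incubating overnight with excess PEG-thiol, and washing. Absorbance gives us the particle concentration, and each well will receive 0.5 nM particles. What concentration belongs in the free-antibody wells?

Washing discards unbound antibody, so the matching dose is particle concentration × input ratio × retained fraction, or 4 nM × f.

Adsorbed IgG can end up undetectable, probably displaced by overnight thiol, even when applied first and sparsely. Thus f may approach zero.

Coupling IgG beforehand to a sulfur-terminated PEG linker makes f roughly one half. Remake the conjugate that way and provisionally plan on 2 nM.

Because reports conflict, measure f for both preparations: strip with DTT and hot SDS, quantify against gel standards, and divide IgGs per particle by eight.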